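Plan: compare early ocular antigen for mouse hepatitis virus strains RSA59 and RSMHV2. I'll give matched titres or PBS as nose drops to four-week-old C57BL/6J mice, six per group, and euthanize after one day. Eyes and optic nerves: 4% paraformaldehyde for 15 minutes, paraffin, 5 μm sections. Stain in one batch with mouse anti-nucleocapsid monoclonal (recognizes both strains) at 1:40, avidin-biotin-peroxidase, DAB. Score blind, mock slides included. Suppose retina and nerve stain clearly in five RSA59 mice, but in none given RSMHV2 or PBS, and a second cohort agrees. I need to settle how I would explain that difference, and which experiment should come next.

Your staining method works most simply on well-fixed, unpigmented tissue from a species other than the one that supplied the primary antibody, so it is worth checking where these eyes differ. The anti-mouse secondary can detect endogenous IgG, and C57BL/6J melanin resembles DAB. However, pigment and ordinary IgG background would also appear in the PBS and RSMHV2 eyes. To fool you, RSA59 alone would have to cause substantial IgG leakage into both retina and nerve within a day. That is possible but unlikely, especially if the signal is cytoplasmic in discrete cells. An isotype control on adjacent sections would settle it.

Fifteen minutes of fixation suits monolayers better than whole eyes, and morphology may suffer. Still, mouse eyes are small, processing alcohols continue the fixation, and poor preservation would not sort itself by strain in two cohorts.

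The timing matters more for mechanism. One day allows only a few replication cycles, which is tight for travel from the olfactory epithelium through the brain and out along the optic nerve. A more direct route, including inoculum reaching the eye surface, remains open. That affects how the antigen arrived, but leaves the strain difference intact.

I would report that RSA59 reaches or accumulates in retina and optic nerve more efficiently than RSMHV2 by day one. Since these recombinants share a background and differ in spike, spike-dependent entry or neural spread is the likeliest explanation, although you have not shown axonal transport or that RSMHV2 never arrives. Next, run a time course at roughly 12 hours and days one, three and five, sampling nasal mucosa, olfactory bulb, brain, optic nerve, retina and blood by staining and subgenomic RT-qPCR. Comparable nasal infection with persistently negative RSMHV2 eyes would indicate a defect in spread or ocular tropism, while later positivity would indicate a delay. The order in which tissues turn positive will suggest the route.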